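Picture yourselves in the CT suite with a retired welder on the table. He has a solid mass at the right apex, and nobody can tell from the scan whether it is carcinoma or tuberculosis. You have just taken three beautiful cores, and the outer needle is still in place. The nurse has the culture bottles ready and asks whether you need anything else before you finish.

Ask for more formalin. Put a syringe on that outer needle, aspirate, and give microbiology its unfixed share. Then fix what remains for a cell block. Why bother? Even beautiful cores can miss the tumor, and a culture bottle will never tell you so. The block misses more often, but often in other patients, so calling cancer on either specimen may spare you about half your false negatives. That estimate is not firmly established, so keep count of the cancers that only your blocks reveal.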